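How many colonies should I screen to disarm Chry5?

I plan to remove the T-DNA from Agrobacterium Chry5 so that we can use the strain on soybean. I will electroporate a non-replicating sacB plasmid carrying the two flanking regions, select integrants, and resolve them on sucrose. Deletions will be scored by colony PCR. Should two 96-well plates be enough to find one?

Possibly not. At the Chry5 T-DNA, a suicide donor can give no detectable crossovers, so hundreds of colonies may yield nothing. Sucrose cannot resolve an integration that never happened.

As soon as progress stalls, compare selective plates of cells given no DNA, your donor, or a replicating plasmid with the same resistance. Growth without DNA calls for another marker, and a sparse replicating control calls for better delivery. Test donor colonies by junction PCR, and take any verified integrants on to sucrose.

When the controls pass but nothing integrates, a marked replicating donor can recover this deletion. Use a borderless pVS1 backbone carrying sacB and a red chromoprotein, with an FRT-flanked spectinomycin resistance and GFP cassette between 1-kb arms. Select transformants, grow about eight separately overnight without antibiotics, and plate on M9 with spectinomycin and 10% sucrose. Restreak green colonies lacking red, confirm by PCR from outside both arms, and excise the cassette with Flp, leaving one scar.

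Spend your first PCRs on junctions, and with good controls and no integrants, change donors.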